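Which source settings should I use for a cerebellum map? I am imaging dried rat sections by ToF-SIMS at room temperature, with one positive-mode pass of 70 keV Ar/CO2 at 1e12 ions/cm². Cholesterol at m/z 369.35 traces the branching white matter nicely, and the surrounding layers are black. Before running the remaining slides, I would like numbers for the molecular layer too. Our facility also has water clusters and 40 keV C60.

Switch to water clusters. The molecular layer contains cholesterol, so those black areas point to poor sensitivity or matrix suppression.

Ar/CO2 breaks up few molecules, but you only count what gets ejected and ionised. For a scan like yours, the harsher 40 keV C60 gives more m/z 369, and retuning Ar/CO2 is unlikely to close the gap. I still would not start with C60, since it gives excellent tissue signal in some labs and barely sees grey matter in others. Whether beam energy explains that is untested. Water enhances ionisation and shows both tissue types.

Aim for 0.20 eV/u, which means n = 70,000 / (0.20 × 18), or around 20,000 molecules. On a spare slide, give each beam the same dose on about five fresh grey areas and five white ones. Compare the average counts / (dose × area), and check that cholesterol appears throughout.

Do this on tissue in positive mode. Water wins on pure films and in negative mode, but its lead over C60 may not carry over to your measurement.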